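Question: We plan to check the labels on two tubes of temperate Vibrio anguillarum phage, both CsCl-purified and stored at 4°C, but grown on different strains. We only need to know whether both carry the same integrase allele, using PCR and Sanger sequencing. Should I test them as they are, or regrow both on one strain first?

Best answer: You're comparing samples with different backgrounds, and those can show through a standard test. Warm-reared nematodes, for example, largely fail to make certain stress granules that cooler-reared worms make after the same heat shock. For your phages, the producing strain can change spot-test range severalfold even when genomes are identical, probably through DNA methylation.

To mislead you, however, that carried state has to affect what you read out. Your tubes may well inhibit different strains, but you're asking only about the order of bases in one gene. Methylation leaves that order alone, and PCR copies don't retain the marks.

Test them as they are. Amplify from each tube alongside a no-template control, sequence both strands, and align the reads.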